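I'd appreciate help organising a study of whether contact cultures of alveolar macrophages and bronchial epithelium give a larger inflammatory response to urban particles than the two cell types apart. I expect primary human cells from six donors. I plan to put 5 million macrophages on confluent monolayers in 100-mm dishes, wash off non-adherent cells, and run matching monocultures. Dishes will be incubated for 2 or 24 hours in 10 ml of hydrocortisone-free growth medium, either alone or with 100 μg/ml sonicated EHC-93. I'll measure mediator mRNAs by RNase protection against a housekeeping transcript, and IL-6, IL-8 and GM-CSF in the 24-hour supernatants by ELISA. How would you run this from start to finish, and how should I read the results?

Start with the macrophages, because those you add aren't necessarily those you keep. Plastic and epithelium may retain different fractions, and a twofold difference could mimic modest synergy. That is plausible enough to justify counting the cells washed off and matching retained numbers.

The RNA then comes from a mixed population. Both cell types contribute housekeeping transcript, so a macrophage message could look severalfold weaker in co-culture without changing per cell. Pooling matched monoculture lysates before extraction gives you a comparator with the same dilution.

Secreted cytokine can be consumed, degraded or adsorbed to particles discarded during centrifugation. Medium proteins should compete for much of the surface on 1 mg of dust, so I doubt adsorption would erase a strong response, although IL-8 is sticky. Check by incubating standards in medium with and without particles for 24 hours.

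For each donor, prepare macrophages, epithelium and co-cultures in the same medium, each with and without particles at both times. Keep donor pairings consistent and dose from one freshly sonicated suspension. Extract RNA at 2 and 24 hours. At 24 hours, also check viability, then spin and freeze the supernatants for ELISA.

Subtract each culture's unexposed value, then compare the co-culture increase with the sum of both monoculture increases within each donor. Exceeding that sum indicates synergy, whereas merely exceeding each alone may be additive. Let protein per dish decide, with mRNA supporting the timing. Attributing synergy to contact itself would require a membrane-separated co-culture as well.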